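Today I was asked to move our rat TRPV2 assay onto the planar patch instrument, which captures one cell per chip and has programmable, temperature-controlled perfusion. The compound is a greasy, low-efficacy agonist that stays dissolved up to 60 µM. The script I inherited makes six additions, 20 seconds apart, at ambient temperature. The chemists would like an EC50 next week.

A chip won't change how this channel gates, so I expect very little current from unprimed cells. I could just add a heat pulse to the script, but back at ambient temperature the sensitized response could take many minutes to develop. I would be fitting unfinished responses. I need heat beforehand for size and warmth throughout for speed.

First I'll check that the instrument can deliver these temperatures at the cell. In calcium-free, agonist-free solution at −70 mV, I'll ramp once to about 60 °C at 5 °C/s, looking for steep activation near 55 °C. Then I'll hold 42 °C, collect a stable baseline with voltage ramps, and advance through the concentrations only as each response flattens.

After baseline subtraction, I'll fit I = Imax/[1 + (EC50/c)^h], with concentration c and Hill slope h, separately at −100 and +100 mV. That gives an apparent EC50 for primed channels at 42 °C, provided the curve bends over by 60 µM.

The evidence behind this is slim, and hot seals may leak, so I'll run vehicle and untransfected cells through the identical program.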